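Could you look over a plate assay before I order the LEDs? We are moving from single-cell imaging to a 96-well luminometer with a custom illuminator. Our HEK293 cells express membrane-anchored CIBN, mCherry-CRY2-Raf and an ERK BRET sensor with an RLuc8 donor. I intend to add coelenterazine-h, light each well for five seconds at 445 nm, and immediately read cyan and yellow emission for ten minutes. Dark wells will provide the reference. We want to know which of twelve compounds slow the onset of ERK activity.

Order 490 nm LEDs instead, and plan on a pulse of about 100 ms. Your 445 nm light suits CRY2's absorption peak, but seconds of it can suppress RLuc8/coelenterazine-h emission for up to about two minutes. Fractional losses c in cyan and y in yellow multiply yellow/cyan by (1 − y)/(1 − c). Losing a tenth of cyan alone would look like an 11% response, so even a fully inhibited well could seem to respond promptly. Averaging over a well does not remove this.

1. Fit a narrow bandpass filter to block any LED output near 440 nm. Start with one pulse at about 55 µW/cm², measured where the cells sit. CRY2 still absorbs enough at 490 nm to activate.
2. Check expression and focus using mCherry, so that you do not trigger CRY2 beforehand.
3. Calibrate the dose, which is irradiance multiplied by duration. Put the same illuminator and plate type on a microscope, and find the lowest dose that reliably sends mCherry to the membrane. This establishes activation without relying on BRET.
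4. Include wells that express the sensor without CRY2, add substrate, and give them the identical pulse. Their ratio should remain flat. Dark wells cannot expose an error caused by illumination.
5. Plot the two channels individually. A sudden cyan drop that recovers within two minutes is a warning, but real energy transfer also reduces cyan, so let the wells lacking CRY2 decide.

If you later use an actuator that needs 440 nm, minimize its dose, time the recovery in the control wells, and discard the affected reads. That would sacrifice much of the onset you want here.

The evidence is limited to HeLa cells, and 490 nm is a practical choice rather than an established optimum. Brief, weak 440 nm pulses may also be harmless. Run the control wells on your reader before committing any compounds.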